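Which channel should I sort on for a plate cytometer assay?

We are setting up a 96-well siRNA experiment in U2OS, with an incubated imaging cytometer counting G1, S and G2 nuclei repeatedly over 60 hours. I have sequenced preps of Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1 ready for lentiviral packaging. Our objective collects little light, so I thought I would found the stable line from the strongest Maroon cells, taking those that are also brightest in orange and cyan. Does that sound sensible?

Your Maroon signal comes from a linker histone fusion that the cells would express permanently. Delivered stably by lentivirus, H1-Maroon1 can hold back U2OS proliferation, and a cytometer will inherit that problem just as a microscope would. Your second gate adds another risk, because Geminin-low cells with the most Cdt1 and SLBP tend to divide late or never. You could end up testing siRNAs on poorly cycling cells.

Here is how I would build the line.

1. Remove H1-Maroon1 before making virus, since the other three FUCCI-4 reporters resolve your phases. Check your map, cut the SLBP plasmid with EcoRI, gel-purify and religate the backbone, and sequence across the join.
2. You now lack a constant color, so put SV40-driven markers into the MluI sites. Give the SLBP vector neomycin resistance and the Geminin/Cdt1 vector hygromycin resistance.
3. Package each separately and transduce with both. Select for four to seven days, letting kill curves refine starting doses of 200 µg/mL G418 and 150 µg/mL hygromycin.
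4. Wait at least 48 hours after splitting, then sort unsynchronized cells on Geminin versus SLBP, colored by Cdt1. Follow the loop from G1 (low Geminin, moderate SLBP, modest Cdt1) through S (intermediate Geminin) to G2 (highest Geminin, falling SLBP).
5. Leave out that bright orange and cyan corner. Stain a sister culture and draw the cutoff where cells become Ki67-low and p21-high, with large nuclei.
6. Bank vials promptly and switch to a re-sorted thaw within a month.
7. Have the software find nuclei on all three channels merged and subtract a perinuclear background ring. If you track cells, review cytokinesis, where nuclei get missed.

Finally, verify parental-like growth, confirm your gates by DNA content, and image a pilot plate for all 60 hours. The histone evidence is limited and the mechanism unsettled. You can check it by growing an undeleted version alongside.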